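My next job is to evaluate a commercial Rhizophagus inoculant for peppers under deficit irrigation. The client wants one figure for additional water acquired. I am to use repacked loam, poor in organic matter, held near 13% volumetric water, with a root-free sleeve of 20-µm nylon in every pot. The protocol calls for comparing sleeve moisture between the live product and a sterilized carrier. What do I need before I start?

I need to know how the sleeve behaves without any fungus. This is just the sort of loam and moisture in which mesh can hold water back. The product could look impressive while perhaps doing no more than restoring flow that a grower's undivided soil already allows.

I'll pack replicate fungus-free cores with and without mesh halfway up, put tensiometers 1.25 cm above and below that height, and dry them at similar evaporation rates. A bigger potential difference with mesh means a barrier. Anything past tensiometer failure, around −80 to −150 kPa, I'll label as extrapolated.

The retention curve will turn the lower readings into two predicted sleeve moistures at each treatment's pot moisture. My carrier controls should match the one with mesh. If the live product matches the one without, I still can't declare it useless, since plant size and the different apparatus cloud that comparison.

With no barrier, the client gets the simple difference. With a barrier, I'll report depletion against both baselines and won't certify the whole difference as extra water for a crop.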